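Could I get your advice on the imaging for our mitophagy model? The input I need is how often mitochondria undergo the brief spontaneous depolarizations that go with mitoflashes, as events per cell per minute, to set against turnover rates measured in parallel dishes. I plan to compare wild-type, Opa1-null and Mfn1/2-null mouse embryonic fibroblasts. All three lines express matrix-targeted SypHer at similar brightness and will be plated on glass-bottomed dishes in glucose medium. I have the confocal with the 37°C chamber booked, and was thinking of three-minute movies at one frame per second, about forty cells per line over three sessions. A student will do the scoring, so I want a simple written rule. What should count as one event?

The model needs a rate of depolarizations, but SypHer reports matrix pH. A flash appears when a fall in potential lets the respiratory chain pump protons faster, making the matrix more alkaline. Counting flashes works only if that response follows equally reliably in all three lines.

The two signals need different amounts of charge. A small mitochondrion with a few square micrometres of inner membrane can lose 100 millivolts by moving roughly 30,000 charges. Raising its buffered matrix by a few tenths of a pH unit takes perhaps several hundred thousand protons. Depolarization can thus be almost immediate, while a visible flash needs sustained pumping that outruns proton return.

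Opa1 loss disrupts cristae and respiratory organization, so these cells could depolarize without producing a detectable flash, although results on this differ between laboratories. Glucose medium would let them look healthy and support their potential with glycolytic ATP. Similar SypHer brightness does not exclude this, and no scoring threshold could recover the missing events. The risk is a falsely low rate in one of the genotypes being compared.

The acquisition settings seem adequate. Events lasting around ten seconds will span many frames, and forty cells provide 120 cell-minutes per line, or about sixty events even at one every two minutes. Fragmentation changes how much mitochondrial material each event involves, but events per cell remains well defined if a synchronously responding network counts once. Movement out of focus can mimic dye loss, although SypHer can serve as a marker that the organelle is still there.

I would add non-quenching TMRM, about 10 nanomolar and kept in the bath, and score that channel. One event is a fall of at least 30% in background-subtracted TMRM intensity within five seconds, relative to the preceding ten seconds, lasting at least two frames and recovering at least halfway within a minute, while the mitochondrion remains visible in SypHer. Contiguous regions dropping together count once, whether or not they flash. Record an extra minute solely to judge recovery. As a check for light-induced events, compare early and late rates in the first movies, and reduce the laser power if they climb. I am confident about scoring potential directly, though the exact cutoffs are working conventions.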